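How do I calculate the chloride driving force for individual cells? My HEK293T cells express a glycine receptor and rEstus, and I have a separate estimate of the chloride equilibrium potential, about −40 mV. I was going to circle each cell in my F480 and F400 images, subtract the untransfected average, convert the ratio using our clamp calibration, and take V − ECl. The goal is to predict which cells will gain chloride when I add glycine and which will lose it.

Circling cells could flip your predicted direction. Interiors that are dark at 480 nm may contain voltage-blind sensor that fluoresces strongly at 400 nm, pushing some estimates positive by 10 mV or more. Your untransfected average contains none of it.

Instead, select just the membrane rim at 480 nm, avoiding spots visible at 400 nm. Take both background-subtracted means there, redo the calibration likewise, and then compute V − ECl.

Evidence for this selection is qualitative, so compare rim and whole-cell ratios in your own images.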